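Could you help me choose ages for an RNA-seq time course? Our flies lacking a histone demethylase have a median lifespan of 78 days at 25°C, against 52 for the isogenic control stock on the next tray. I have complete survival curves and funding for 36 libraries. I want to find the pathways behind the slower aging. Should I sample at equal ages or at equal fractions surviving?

Hold the libraries until you know why the control dies at 52 days. Healthy wild types can reach roughly 70–90, so your mutant may simply be normal. Nora virus often persists unnoticed in one stock, regardless of isogenicity. Losing a third of control lifespan would explain your entire 50% gain, and either sampling scheme could then label an infection response as aging.

Run Nora RT-qPCR on both stocks, using flies aged three weeks or more, a positive control, and a host reference gene. Ideally, include Drosophila A, C, and sigma viruses. Given any positive, soak both stocks' embryos in 3% bleach for three minutes and rinse twice in distilled water, a minute each. Sigma will survive this. Let fresh food restore bacteria, avoiding anything soiled by untested flies. Allow two generations, retest, and flip clean stocks separately.

Then repeat survival in three independent cohorts, checking old flies from each for reinfection. The evidence on Nora's cost is thin, so let this repeat decide. If the control catches up, there is no demonstrated longevity effect to profile. Otherwise, confirm it by rescue and choose sampling ages from the new curves.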